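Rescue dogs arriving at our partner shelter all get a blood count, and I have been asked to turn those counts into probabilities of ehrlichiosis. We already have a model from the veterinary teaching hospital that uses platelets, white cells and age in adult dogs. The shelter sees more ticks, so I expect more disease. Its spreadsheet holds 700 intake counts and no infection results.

Could the spreadsheet alone tell me the prevalence? Only if infected and uninfected shelter dogs each resemble their hospital counterparts. Other parasites could lower platelets, and expectation-maximisation would count that as ehrlichiosis. With a score gap of 0.2 between classes, a stray shift of 0.02 imitates ten points of prevalence. The average score is no safe substitute, because it drifts towards the hospital's rate.

So the money should go on confirmatory testing of consecutive adult arrivals, including those with normal counts. Using n = 3.84π(1 − π)/d², with prevalence π = 0.5 and margin d = 0.1, I need about 100 dogs. Puppies stay out because the model never saw any.

I will add the difference between shelter and training log odds of disease to each dog's predicted log odds. Further confirmed arrivals will let me check calibration, refit if needed and pick a shelter threshold. I know this problem from dengue rather than dogs, so comparing the score-based estimate with the tested rate will be informative.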